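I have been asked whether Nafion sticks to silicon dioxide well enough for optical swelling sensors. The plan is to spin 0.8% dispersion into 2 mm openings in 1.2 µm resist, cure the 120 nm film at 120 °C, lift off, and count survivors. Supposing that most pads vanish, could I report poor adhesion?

Counting survivors assumes that each pad is already separate, although it is cast from a liquid much deeper than its mould. An overfilled mould probably leaves its contents joined to the overflow, and even well-attached material can be dragged away by that link.

For me the overfill is large: 120 nm at 0.3% solids by volume means about 40 µm of liquid. Losses could therefore make adhesion look worse than it is, and I might reject a usable substrate.

I couldn't report that from this test. I should first use 15–20 µm AZ 4620 to help isolate the pads, as one laboratory's Nafion experience recommends, instead of trusting a tenfold clearance. I'll spin at 750–1000 rpm for 3–10 seconds, cure for 20 minutes, and inspect for bridges before stripping. Adhesion becomes the leading suspect only if pads that dried separately in those deep wells still come off.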